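In at least one mouse strain given a single intraperitoneal dose of anthrax lethal toxin, serum troponin I, heart-type fatty acid-binding protein and myoglobin rise far above control levels by about 6–10 h. They stay high until about 36 h, yet the mice rarely look ill before about 55–60 h. By the time they are sick, the markers can be back to normal, although electron microscopy shows heart damage. If you bleed animals only once they look ill, you risk wrongly concluding that the heart was spared.

**Does the early rise mean the heart is already injured?**

That is the likely explanation, since troponin I is specific to the heart and structural damage follows.

**Do the markers always follow this pattern?**

No, results differ between labs, and the reason is unproven. The fall after 36 h is one lab's result. Elsewhere, after intravenous dosing, troponin is clearly raised at 48 h in the same mouse strain, and peaks at 48 h or rises through 72 h in rabbits. In at least one highly susceptible knockout line, markers stay high until the mice are moribund, within about 36 h. With other agents that cause delayed illness, allow for either an early or a late peak.

**When should I sample?**

Sample while the animals still look well. Unless you know your model's timing, bleed at about 24 h and again at about 48 h, adding 6–8 h if possible. Extend any time course to 48–72 h, but sample earlier if your animals sicken sooner. Terminal bleeds require a separate group for each time. Use time-matched vehicle controls bled identically, preferably without cardiac puncture, which can contaminate blood with these markers.

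**Will histology catch what a mistimed sample misses?**

Do not count on it. Routine sections reportedly look normal in wild-type mice while markers are high, although changes are visible in very sick knockouts and in rabbits at 72 h. Consider also fixing heart tissue for electron microscopy; 4% paraformaldehyde/2.5% glutaraldehyde is a workable recipe. In wild-type mice, this method shows damage at about 55 h, but not at 12 h.

**How do I check the timing in my model?**

Run a small troponin I pilot on the schedule above, recording when signs begin. If troponin is high early and normal later, use the early time. If it is raised at 48 h, keep both times, and extend to 72 h if it is still climbing and humane endpoints allow.

Either way, do not rule out heart injury from a normal late value or normal histology alone.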